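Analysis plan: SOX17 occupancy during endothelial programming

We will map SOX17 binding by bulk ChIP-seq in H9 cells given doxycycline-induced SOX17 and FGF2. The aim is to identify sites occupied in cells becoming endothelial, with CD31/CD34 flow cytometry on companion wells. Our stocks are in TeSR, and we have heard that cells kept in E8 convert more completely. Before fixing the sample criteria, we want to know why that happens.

Rationale. The effect is real: E8-grown H9 cells become about 90% CD31+CD34+, exceeding TeSR-grown cells. E8's lack of albumin might account for it, as might other differences in formulation that shift the starting cell state or the responsiveness of the SOX17 switch. Bulk chromatin pools all the cells in a dish, so tuning induction in TeSR would leave a larger contribution from cells that fail to convert.

Samples. Every culture will spend several passages in E8, with three as our provisional choice. We will give doxycycline at 1 μg/mL until day 3 and 5 μg/mL until day 5, adding 25 ng/mL FGF2 from replating on day 2.

Quality control. Companion wells will be scored for both markers on days 5 and 8. Low purity will prompt checks of SOX17 induction, replating and FGF2 before any libraries are sequenced.

Interpretation. Peaks will be reported as binding in E8-adapted cells, without attributing any of them to albumin withdrawal. We will collect chromatin only after adaptation to E8.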